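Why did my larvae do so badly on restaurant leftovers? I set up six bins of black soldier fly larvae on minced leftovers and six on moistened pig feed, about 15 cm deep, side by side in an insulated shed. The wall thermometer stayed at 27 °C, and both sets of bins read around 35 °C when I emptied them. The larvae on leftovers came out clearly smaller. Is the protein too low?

It might be, but you cannot tell yet, because those bins may have overheated earlier. The wall thermometer measures air, and a deep, damp feed generates heat of its own. Some feeds peak in the first few days, probably from microbial activity, while others warm once the larvae are large. Neighbouring bins can be 20 °C or more apart along the way and finish level.

Next time, push a probe into the middle of every bin at least once a day, beginning when you fill it. Take pH and an edge reading too, and see whether the larvae have left the middle. Weigh a counted sample daily and count the survivors at the end. Graph weight and temperature together, noting how high each peak goes, how long it lasts and whether growth stalls around it.

Similar temperatures all the way through would make heat an unlikely explanation. Different ones would leave both causes open. If you simply want the feed that yields more in these bins in your shed, you already have your answer, since any heating is part of that yield.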